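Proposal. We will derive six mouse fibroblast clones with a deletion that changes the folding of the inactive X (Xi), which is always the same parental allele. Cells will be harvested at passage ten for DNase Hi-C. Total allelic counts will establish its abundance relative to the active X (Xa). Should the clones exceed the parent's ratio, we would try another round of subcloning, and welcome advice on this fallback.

Review. The edit changes a property that could itself affect the quality-control score. A group enriched for such a property can score high without having more of what is being tested. In vision research, one way of sorting flashed items can look superior merely because the least visible items share an answer, which observers probably give when they see nothing.

The corresponding property here is probably folding. Intrachromosomal pairs overcount the Xi, and can do so more in edited clones, leaving about a tenth extra even after division by the parent. Subclones would inherit the deletion, so you could discard balanced lines repeatedly.

Please try reanalysis first, and make it the primary method. Retain only interchromosomal pairs with mapping quality of at least 30 at both ends, excluding Xi–Xa pairs. Assign ends separately, and normalize Xi/Xa to each library's balanced autosomes. Consider subcloning only if an excess remains beyond the autosomal spread, preferably confirmed in genomic DNA.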